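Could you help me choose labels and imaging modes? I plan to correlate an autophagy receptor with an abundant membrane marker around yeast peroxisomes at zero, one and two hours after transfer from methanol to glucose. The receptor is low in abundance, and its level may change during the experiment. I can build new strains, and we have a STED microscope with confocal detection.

Your time points may differ in something besides arrangement that influences the score. Any such difference can pass for the effect being sought. In learning experiments, for instance, choosing the worse option is counted as exploration, but after rewards switch, a stronger habit raises the same count.

For you, the extra influence is receptor level. In STED, the dimmest samples would probably be dominated by chance detection and give the lowest correlations, so losing receptor could look like leaving the marker.

Even when STED shows such a protein on the organelle, its profile can be too sparse to correlate. Use STED for the marker alone, with Halo and silicon rhodamine, because SNAP labels less densely. Make the receptor a GFP fusion and take its confocal image first. Check registration, then read both intensities along the marker's contour. This preference comes from signal quality rather than a measured bias, so try it on your dimmest time point, and report brightness with every coefficient.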